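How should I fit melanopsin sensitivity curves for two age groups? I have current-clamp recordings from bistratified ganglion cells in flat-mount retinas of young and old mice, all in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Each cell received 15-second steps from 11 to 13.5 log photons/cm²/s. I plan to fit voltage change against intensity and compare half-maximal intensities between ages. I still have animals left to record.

Best answer: Before fitting, establish that those voltages reflect melanopsin alone. Your cocktail can spare some OFF signaling, probably through GluK1 kainate receptors on OFF bipolar cells. Light then withdraws excitation, producing a modest sustained hyperpolarization and sometimes an offset burst. That would pull your curves downward and bias the fits, so an age difference in OFF input could pass for altered melanopsin sensitivity.

In the remaining animals, run the intensity series in your cocktail, then repeat it with the GluK1 antagonist ACET added at 1 μM. Leave some cells in the cocktail equally long to control for slow wash-in. Measure the lower voltage envelope over the last five seconds, subtract baseline, and inspect offset separately.

Fit the responses recorded in ACET. If it changes the amplitudes, keep your earlier recordings out of those fits, because a single correction may not suit every cell.

Labs report mixed results, and the direct evidence covers one cell type, so check both ages yourself. Use membrane voltage, since population spiking can miss this leakage.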